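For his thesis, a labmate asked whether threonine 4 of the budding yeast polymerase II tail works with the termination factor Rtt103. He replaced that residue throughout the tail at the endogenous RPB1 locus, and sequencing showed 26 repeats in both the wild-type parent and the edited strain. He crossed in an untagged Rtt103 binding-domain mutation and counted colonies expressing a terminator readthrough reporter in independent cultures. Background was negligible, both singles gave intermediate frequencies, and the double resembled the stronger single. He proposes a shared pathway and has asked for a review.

His reading is sound, and the usual double-mutant analysis applies. Repeat-array alleles can mislead when they are built with fewer repeats than the native gene. The truncation is then an extra mutation, which can produce strong synergy between changes that would otherwise be epistatic. Here the edited tail and the wild-type tail both have 26 repeats. His double mutant contains only the two intended changes, so there is nothing to rebuild and no reason to add a length series.

He can finish the analysis as follows.

1. Calculate the fraction of reporter-positive colonies in each independent culture of the wild type, both singles and the double. Treat cultures as the biological replicates, because colonies from one culture share a history.

2. Call the single-mutant frequencies a and b. Since background is negligible, independent action predicts a + b − ab for the double, while epistasis predicts about max(a, b).

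3. Compare the observed double with both predictions, carrying through the uncertainty in all three mutant frequencies. Intermediate frequencies help here, because the predictions lie further apart than they would for rare events. If the intervals nevertheless cover both, he should say that the counts cannot distinguish them.

4. Confirm that the assay could have registered a higher frequency than that of the stronger single. A ceiling in scoring would also make the double look no worse.

5. If the double agrees with the stronger single and falls below the independence prediction, report epistasis. Evidence that Rtt103 binds the phosphorylated tail would strengthen the interpretation, as would the same genetic pattern in a second readout, such as readthrough at an endogenous terminator.

With those routine checks in place, he can write that the data support threonine 4 and the Rtt103 binding domain acting in a shared pathway for this phenotype.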